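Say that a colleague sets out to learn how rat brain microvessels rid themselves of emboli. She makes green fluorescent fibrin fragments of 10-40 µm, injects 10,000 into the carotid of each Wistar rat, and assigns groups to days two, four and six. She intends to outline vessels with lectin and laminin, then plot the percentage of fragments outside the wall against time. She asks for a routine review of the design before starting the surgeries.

Move the fibrin collection to about one hour, and use 15-25 µm polystyrene beads for the series that runs over days. Such fibrin fragments can be undetectable in Wistar vessels and parenchyma by 24 hours after a successful injection. Her first group could therefore offer nothing to score. What becomes of the clots is unknown, so she could not count their absence as extravasation.

She should add a small number of red beads to the green suspension and examine a few rats at 1 and 24 hours. If beads are absent, the injection needs correcting. If only fibrin is absent at one hour, she should check its label and collect earlier. If it disappears between the two times, she should stain for fibrin to test for label loss and keep the early endpoint. Persistence would justify later groups.

For passage through the wall, she should collect bead-injected rats on days one, three and seven, score particles as inside, leaving or outside, and report that curve as bead extravasation.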